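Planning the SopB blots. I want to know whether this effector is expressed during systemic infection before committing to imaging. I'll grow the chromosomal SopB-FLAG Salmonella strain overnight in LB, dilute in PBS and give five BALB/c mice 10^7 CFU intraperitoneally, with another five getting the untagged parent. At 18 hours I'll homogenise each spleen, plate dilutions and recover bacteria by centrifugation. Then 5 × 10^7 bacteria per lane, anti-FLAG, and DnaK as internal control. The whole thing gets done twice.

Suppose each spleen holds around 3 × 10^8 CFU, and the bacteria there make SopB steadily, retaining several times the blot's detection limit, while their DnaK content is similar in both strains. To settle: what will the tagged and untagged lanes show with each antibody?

Could a FLAG signal be left over from the LB culture? Even if the whole inoculum reached the spleen, going from 10^7 to 3 × 10^8 CFU would dilute inherited protein about thirtyfold, before any secretion or turnover. These bacteria also keep making SopB at several times the detection limit, so the band doesn't depend on carryover. Each spleen holds roughly six lanes' worth, leaving room for recovery losses.

Anti-FLAG will show a SopB-FLAG band at roughly 60–65 kDa in the tagged lanes and no corresponding band in the untagged lanes. Anti-DnaK will show a band near 70 kDa, of similar intensity in both. SopB expression during systemic infection will be detectable.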